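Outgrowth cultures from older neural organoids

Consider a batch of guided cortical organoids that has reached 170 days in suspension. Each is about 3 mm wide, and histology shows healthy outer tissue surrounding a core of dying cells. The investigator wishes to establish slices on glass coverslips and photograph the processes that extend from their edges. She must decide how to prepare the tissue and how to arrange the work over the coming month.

Section the organoids on the day of plating, and allow only 1–3 hours of recovery. Although cutting in advance limits necrosis, slices held in suspension for days can lose their ability to adhere. A necrotic core is the lesser difficulty, as it is commonly shed, leaving an annulus capable of attachment and growth.

Coverslips receive 0.1 mg/mL poly-D-lysine overnight and are rinsed and dried. They are then coated for one hour at 37°C with equal parts 50 µg/mL laminin and 100 µg/mL collagen IV, and washed in saline. Meanwhile, the organoids are embedded in 3% low-melt agarose and sliced at 200–250 µm in ice-cold buffered saline. After their brief incubation, slices with healthy margins are positioned with a wide-bore tip and gently covered with medium, which is replaced two days later.

Processes should appear within about four days, and immunostaining separates neuronal from astrocytic growth. Support for this schedule is observational, so any longer interval should first be checked against fresh slices from the same batch.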